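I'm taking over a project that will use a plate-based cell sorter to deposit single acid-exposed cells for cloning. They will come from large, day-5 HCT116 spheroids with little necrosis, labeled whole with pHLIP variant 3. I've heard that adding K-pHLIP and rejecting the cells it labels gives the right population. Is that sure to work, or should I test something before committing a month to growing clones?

It's a workable approach for these spheroids, but it isn't guaranteed for my batch, so I'll look at sections first. The reasoning is sound. pHLIP gives a moderate nonspecific rim, a dip at 50-100 µm and a much brighter core, while non-inserting K-pHLIP labels just the rim. Sorting on pHLIP alone would have me cloning surface cells too.

I'll section spheroids given each peptide plus a fixable dead-cell stain. A living core labeled only by pHLIP means I can go ahead. If fluorescence coincides with dead cells, I'll move to younger spheroids. A core labeled by both peptides needs an independent pH measurement, and a faint core means trying other sizes and incubation times.

For the sort, intact spheroids will get 2 µM Alexa 568 pHLIP and 2 µM Alexa 594 K-pHLIP for 24 hours. I'll dissociate with Accutase, compensate for the overlapping spectra, and deposit pHLIP-positive, K-pHLIP-negative cells, with pHLIP-negative cells as comparison clones. If I can't get sections, I'll use that same gate and record the clones as presumed acid-exposed.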